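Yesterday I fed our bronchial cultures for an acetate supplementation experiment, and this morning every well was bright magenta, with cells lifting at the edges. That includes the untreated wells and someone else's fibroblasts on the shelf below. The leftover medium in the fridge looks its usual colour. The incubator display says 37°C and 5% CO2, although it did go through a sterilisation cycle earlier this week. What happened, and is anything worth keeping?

The incubator has almost certainly lost CO2, turning the medium alkaline. Sterilisation may have thrown off the sensor, or the gas was left disconnected. Check the supply, measure CO2 independently and recalibrate. Without an analyser, compare dishes of fresh medium here and in another incubator after two hours.

- Move everything to a working incubator with fresh, equilibrated medium now, and warn the other users.
- Restart the acetate experiment, because the pH shock compromises the controls too.
- Keep irreplaceable cultures that remain mostly attached and reassess after 48 hours. Fibroblasts often recover, but replace bronchial cells that keep lifting.

Check that the water tray was refilled before recalibrating, as humidity affects some sensors.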